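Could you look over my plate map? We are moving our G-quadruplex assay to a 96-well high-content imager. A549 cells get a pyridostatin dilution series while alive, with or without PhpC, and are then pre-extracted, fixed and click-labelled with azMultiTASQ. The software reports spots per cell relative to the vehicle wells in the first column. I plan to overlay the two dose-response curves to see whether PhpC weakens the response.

Cells prepared this way can show more spots after PhpC alone, perhaps half again as many in the nucleus and four or five times as many in the cytoplasm. Your curves may therefore start at different heights, and the PhpC curve could sit above the other while climbing much less. The essential change is to add PhpC wells with no pyridostatin to every plate and normalize each curve to its own zero-dose wells.

Dispense 20 µM PhpC or vehicle, wait an hour, and add pyridostatin for another four hours. Include 2 µM in the series. Use a pilot plate to pick the lowest subtoxic dose that dependably increases spots, and make that your main comparison, since high doses may overpower PhpC. Following pre-extraction and fixation, give an hour of 20 µM probe before the dye reaction.

Have the software export nuclear and cytoplasmic counts separately, with nucleoli masked and thresholds locked for the experiment. Review the vehicle outlines, as faint cytoplasm may need manual correction.

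Call the zero-dose means V without PhpC and P with it. At each dose, call the corresponding means L and PL. Plot L/V and PL/P, and divide the second by the first to obtain R. You are looking for R below one where L/V is convincingly above one. Test log R over independent experiments, treating wells on one plate as technical replicates. A PhpC curve that fails to rise significantly is not enough.

Show P/V beside the curves, since normalization hides it. A high P flattens fold changes automatically, so PL − P must also be smaller than L − V. Make sure the imager still separates spots in the busiest wells.

This behaviour is not yet well established, so let your own plates settle the baseline. Confirm with a matching γH2AX plate, extending pyridostatin to about 10 µM.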